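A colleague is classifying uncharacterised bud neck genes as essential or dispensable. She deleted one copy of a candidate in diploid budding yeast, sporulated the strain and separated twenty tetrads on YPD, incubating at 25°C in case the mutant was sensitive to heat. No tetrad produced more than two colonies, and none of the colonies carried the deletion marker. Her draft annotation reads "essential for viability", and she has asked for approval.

These plates show only that the mutant fails on YPD at 25°C. Rich medium is not always the gentlest choice: W303 hof1Δ spores die there too, yet most grow on synthetic glucose medium at that temperature. Whether her mutant behaves similarly needs testing. She should divide tetrads from one sporulation between YPD and nonselective synthetic complete plates, at both 25°C and a cooler temperature. For each condition, divide mutant colonies by wild-type colonies, expecting about one for full recovery. If mutants appear, maintain them under the best condition and revise the annotation.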